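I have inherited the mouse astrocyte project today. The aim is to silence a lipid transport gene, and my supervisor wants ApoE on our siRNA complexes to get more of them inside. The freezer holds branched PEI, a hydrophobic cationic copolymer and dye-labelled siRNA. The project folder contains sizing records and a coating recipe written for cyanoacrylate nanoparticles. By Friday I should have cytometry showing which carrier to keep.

That recipe was designed for a solid core, while my particles are held together by charge. I will therefore skip its polysorbate 80 incubation, which can wipe out polyplex uptake. Perhaps the treated complexes come apart in medium, although that is unproven. I could not catch the problem by sizing or on a gel, since they can look intact and bind additional ApoE.

Instead I will let each polymer complex the siRNA for 30 minutes in 10 mM HEPES, pH 7.2, then pipette ApoE straight in to 12.5 µg/mL. After an hour on the bench, the samples go onto 24-well cultures at 50 pmol per well for a day, serum-free. I need naked siRNA and volume-matched uncoated controls. I also need trypan blue at the cytometer, or copolymer complexes stuck outside the cells will count as delivered.

I anticipate a small lift for PEI and a clearer one for the copolymer. That expectation rests on little evidence, none of it from astrocytes, so my own uptake and knockdown readings will settle the choice.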